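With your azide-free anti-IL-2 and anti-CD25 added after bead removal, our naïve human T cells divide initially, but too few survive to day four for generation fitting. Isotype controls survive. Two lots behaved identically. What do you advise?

We recommend adding recombinant human IL-2 together with both blocking antibodies. The likeliest cause is cytokine withdrawal: once the beads are gone, activated T cells depend on IL-2 for survival as well as division. With CD25 blocked, a modest excess over what the antibodies neutralise keeps briefly activated naïve cells alive with little or no extra division. Healthy isotype controls and matching results from two azide-free lots fit effective blockade, so another lot is unlikely to help.

A starting recipe is 31.6 U/ml IL-2 with 5 µg/ml anti-IL-2 (MQ1-17H12) and 1 µg/ml anti-CD25 (basiliximab). The balance may differ with your antibodies and stimulation, so keep your antibody concentrations unchanged and test IL-2 at 0, 10, 31.6 and 100 U/ml from bead removal. Choose the lowest dose that gives enough cells while matching the division profile of blockade alone wherever both are measurable, then use it for every sample.

On the same plate, include isotype controls, each antibody alone, and blockade plus the caspase inhibitor Q-VD-OPh at 10 to 20 µM with a DMSO control. Rescue by IL-2 supports withdrawal, and Q-VD-OPh is your alternative if IL-2 shifts division or the assay must remain cytokine-free. A less likely cause is complement lysis of antibody-coated cells, which would appear within hours in wells containing anti-CD25. Heat-inactivating the serum at 56°C for 30 minutes removes that possibility.

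If survival is still poor, try IL-7 at 1 to 10 ng/ml, though activation temporarily lowers its receptor and it can support some division. Avoid IL-15, which drives proliferation. Otherwise use anti-IL-2 alone or titrate the blockade down, without added IL-2, accepting some residual signalling. You can also pool extra wells for day four, aiming for a few thousand live events. Keep the density per well unchanged, since crowding makes IL-2 harder to neutralise.

For fitting, harvest daily from bead removal, adding counting beads and viability dye directly to the wells to avoid washing losses. Divide the count in each generation i by 2^i and sum the results to see how much of the starting population is still represented. If mean division has plateaued by day three while that total is holding up, you may be able to fit without day four. If you also compare survival between donors, include medium-only wells, since both blocking and adding IL-2 can hide differences caused by its production.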